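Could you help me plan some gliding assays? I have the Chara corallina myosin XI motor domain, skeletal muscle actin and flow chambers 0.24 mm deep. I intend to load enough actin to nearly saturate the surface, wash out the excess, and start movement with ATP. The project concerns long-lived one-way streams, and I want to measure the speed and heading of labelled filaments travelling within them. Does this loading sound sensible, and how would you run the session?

Patterns in this assay develop as surface-bound myosin pushes filaments along curved paths and those filaments interact. Which pattern prevails depends on how much actin is present. Near 15 filaments/µm², stable rotating rings appear in about ten minutes. At around five times that density, streams dominate, and only scattered rings emerge after roughly half an hour.

Heavy loading is therefore a problem for someone trying to make rings. Your subject is long-lived one-way streams, which are what a washed, nearly saturated surface mainly produces, so your loading is right.

1. Set the myosin coating using dilute actin. Increase the motor concentration until the curvature of single tracks stops changing. In your chambers, expect this near 0.54 µM, depending on the preparation.
2. Mix a small, known fraction of labelled filaments into your concentrated actin, so that you can follow individuals within the crowd.
3. Load this mixture into a freshly coated chamber and let it bind without ATP.
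4. Wash with ATP-free buffer. Perfuse every chamber in the same way, and note the direction of flow for comparison with filament headings.
5. Count labelled filaments in several fields. Divide each count by the field area and by the labelled fraction to obtain the total density. Around 75 filaments/µm² suits your purpose.
6. Add ATP last. Keep to this order, because introducing dense actin together with ATP and skipping the wash gives two-way streams for about half an hour.
7. Record for 15–20 minutes from ATP addition, or longer to follow persistence, with illumination kept low to limit bleaching.
8. Track the labelled filaments within streams to obtain speeds and headings. An occasional late ring is normal and calls for no adjustment.

Go ahead with the heavy actin load and the wash as you proposed.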